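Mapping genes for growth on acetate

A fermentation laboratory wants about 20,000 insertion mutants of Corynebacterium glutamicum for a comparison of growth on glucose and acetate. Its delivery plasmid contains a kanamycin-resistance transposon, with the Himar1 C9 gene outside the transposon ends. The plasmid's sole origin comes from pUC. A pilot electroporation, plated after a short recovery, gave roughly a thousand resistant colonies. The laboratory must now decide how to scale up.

The choice of transposase depends on how long its donor must last. When a rare transformant is expanded with enzyme and transposon on one replicating plasmid, leaky expression can cause losses in every generation, and some hosts need a less active enzyme.

A pUC origin, however, does not replicate in C. glutamicum. This plasmid is a suicide vector, and the transposon has only a short time to move before the donor disappears. There is no carrier strain to maintain. High activity therefore helps, and weakening C9 would be expected to reduce the colony count.

The laboratory should keep its construct and proceed as usual. It should first confirm that several pilot colonies lack the backbone and have different chromosomal junctions. About twenty electroporations, plus a few spares, should then meet the target. Recovery is kept short to limit sibling colonies. The selected colonies are pooled and sequenced to count unique sites, and aliquots are grown on each carbon source. Genes whose insertions become scarce only on acetate are candidates for follow-up.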